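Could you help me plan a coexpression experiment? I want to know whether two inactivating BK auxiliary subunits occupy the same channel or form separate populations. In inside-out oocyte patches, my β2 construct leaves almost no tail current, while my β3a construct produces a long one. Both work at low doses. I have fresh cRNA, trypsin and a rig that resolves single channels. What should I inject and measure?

Most people would start with equal amounts and assume equal incorporation. With human β2 and mouse β3a, that gives currents resembling β2 alone, although β3a inactivates two to three times faster. Expect a β2 advantage of roughly fourfold or more. Its cause is unknown, so retitrate for other species, subunits or expression systems.

1. Prepare the cRNAs in parallel, and keep the same stocks and oocyte batch throughout. Don't count on fresh cRNA or altered α to remove the bias.
2. Hold β2:α near 1:1. Inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, alongside single-β controls.
3. Convert injected amounts Q2 and Q3 into an effective β2 fraction, p = sQ2/(sQ2 + Q3), where s is the advantage you will fit. The excess and this conversion matter most, since uncorrected fits may not converge.
4. Apply timed pulses of 0.05 mg/ml trypsin in zero calcium. Between pulses, step to +160 and then −160 mV in 10 µM calcium. Digest completely, and divide steady current by its final value to obtain f(t).
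5. Fit each control with f = [1 − exp(−t/τ)]^n. An exponent near four supports full occupancy. The test needs distinct digestion rates, and β2 should be about sevenfold slower.
6. Using the control time constants, set a = exp(−t/τ2) and b = exp(−t/τ3). Random mixing gives f = [1 − pa − (1 − p)b]^4, whereas segregation gives f = p(1 − a)^4 + (1 − p)(1 − b)^4.
7. Fit each model across all mixes with only s free, and inspect residuals at every ratio.
8. Plot slow tail amplitude against f. Mixing predicts curvature, and segregation predicts a nearly linear fall.
9. Record single channels near 1:8 for at least 40 sweeps. Immediate, reduced-conductance tail openings occur almost always with pure β3a and never with pure β2, so intermediate frequencies indicate coassembly.

Even a good mixing fit does not prove that subunits assemble independently.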